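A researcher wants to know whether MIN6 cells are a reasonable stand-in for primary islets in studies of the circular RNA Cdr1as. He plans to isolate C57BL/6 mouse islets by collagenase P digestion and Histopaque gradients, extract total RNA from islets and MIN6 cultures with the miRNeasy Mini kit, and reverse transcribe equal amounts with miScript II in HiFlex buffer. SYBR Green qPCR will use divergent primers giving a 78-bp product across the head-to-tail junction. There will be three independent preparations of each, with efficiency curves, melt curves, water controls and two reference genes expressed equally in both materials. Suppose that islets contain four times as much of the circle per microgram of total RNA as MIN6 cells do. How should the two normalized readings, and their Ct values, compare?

Let's follow the circle from tube to Ct and ask whether any step treats the two materials differently. First, Cdr1as has no poly(A) tail and no free end to receive one, so oligo-dT priming alone would largely miss it. HiFlex conditions, however, also support random priming, so we will get cDNA across the junction. Any repeated copying around the circle should apply equally to islet and MIN6 RNA and cancel in the ratio.

Next, we might worry about genomic DNA, since no DNase step is mentioned and water controls would not reveal it. But on the chromosome our primers point away from each other. They face each other only once back-splicing has joined the ends. To get the 78-bp product from DNA we would need something like a tandem duplication recreating that exact junction, which we have no reason to expect. Carried-over DNA could affect the reference assays, but a trace is negligible beside abundant transcripts, and a no-RT well would confirm that.

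Finally, islets come from a tissue rich in RNase, so could degradation erase the difference? We would need to lose about three quarters of the amplifiable junctions relative to the references. With washed, gradient-purified islets, a denaturing lysis and such a short amplicon, that is unlikely.

So we expect the normalized islet reading to be about four times the MIN6 reading. With efficiency near 100%, the islet Cdr1as Ct should be about two cycles lower, while the reference Cts match, giving a ΔΔCt of about −2 with MIN6 as calibrator. At 90% efficiency the gap would be about 2.2 cycles. MIN6 cells would therefore express the circle at roughly a quarter of the islet level, a real difference to bear in mind when using them as a stand-in.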